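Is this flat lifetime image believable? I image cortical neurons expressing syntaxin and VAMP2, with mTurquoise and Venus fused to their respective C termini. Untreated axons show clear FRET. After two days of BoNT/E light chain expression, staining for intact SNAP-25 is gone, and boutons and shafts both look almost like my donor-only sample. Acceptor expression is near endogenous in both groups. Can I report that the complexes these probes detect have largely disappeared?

Yes, you can. The deciding detail is where you put the fluorophores.

Silenced boutons do retain a sizeable signal when the tags are on the N termini. Those probes detect the two uncleaved SNAREs associating before fusion, probably in binary complexes at the active zone, so hotspots survive the loss of the third partner.

Your C-terminal tags come close enough for FRET only when both proteins occupy the same membrane, in post-fusion cis complexes. Two days without exocytosis allows that pool to be dismantled without replacement. Near-background values in both compartments are therefore what you should get, and there is no bouton remainder to allow for.

Go ahead with the ordinary comparison. Fit two exponentials, account for incomplete decay between pulses, and take the normalised fast amplitude as the bound fraction. Plot untreated, treated and donor-only values together, alongside your cleavage staining and acceptor levels. Describe the result as a near-complete loss of cis complexes, since those are what this pair reports.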